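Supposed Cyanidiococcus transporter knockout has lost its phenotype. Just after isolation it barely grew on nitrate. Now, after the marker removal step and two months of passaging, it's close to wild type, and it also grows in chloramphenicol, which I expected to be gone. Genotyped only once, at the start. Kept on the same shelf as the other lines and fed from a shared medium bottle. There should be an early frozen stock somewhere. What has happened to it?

Most likely it has been overgrown by another line that carries CAT and an intact transporter. That explains both changes at once, and the shared bottle offers a route. I can't be sure without a fresh genotype, so stop passaging it and save a sample now.

The next possibility is that the original isolate was never a clean knockout. It may have included cells with the cassette integrated elsewhere, or retained an intact gene copy through diploidy or duplication. Cells like these can survive counterselection if the counterselectable marker is inactivated or the drug is ineffective. Less likely, the knockout is intact but marker removal failed, and either a suppressor has arisen or ammonium in the assay is masking the defect.

The quickest way to distinguish these is PCR on the current culture, the early stock and the parent. Use primers inside the deleted region, across the locus and within CAT, plus primers specific to the neighbouring lines' constructs. Another line's junction confirms contamination. An intact gene in the early stock points to an impure or incomplete knockout. If only the knockout allele is present, suspect the assay first and then a suppressor.

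Alongside that, repeat the growth tests with fresh medium and fresh chloramphenicol, washing the cells twice in nitrogen-free medium first. Include the parent and a culture with no nitrogen added. If the parent also grows in chloramphenicol, your resistance result means little, and growth without added nitrogen indicates carryover or stored reserves.

To recover, thaw the early stock, isolate single clones and confirm both genotype and phenotype. If you can't find it, screen a few dozen clones from your oldest surviving culture, and rebuild if none is correct. The recovered line may still carry the marker, in which case repeat the removal step and reclone. If that step relies on HSVtk, use 5-fluoro-2′-deoxyuridine, titrated around 10 µg/mL against the parent, because ganciclovir lets marker-bearing Cyanidiococcus keep growing. Maintain the line on ammonium, since nitrate selects for anything that escapes the defect, and freeze several verified vials. Discard the shared bottle, give each line its own aliquot, and check the neighbours too.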